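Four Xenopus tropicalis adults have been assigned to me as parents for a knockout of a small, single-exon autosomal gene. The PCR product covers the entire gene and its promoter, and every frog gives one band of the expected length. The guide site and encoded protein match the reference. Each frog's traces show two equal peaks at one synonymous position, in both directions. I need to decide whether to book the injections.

I can book them. A normal trace would leave me uncertain if it might come from just one chromosome, with the other missing a primer site through a deletion. But every frog is heterozygous at a position inside this product, so both chromosomes amplified. The product spans the gene and has the right length and sequence, which accounts for two intact copies in each parent. A separate copy-number test is unnecessary. I will pair the frogs, inject part of each clutch and raise uninjected siblings as controls.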